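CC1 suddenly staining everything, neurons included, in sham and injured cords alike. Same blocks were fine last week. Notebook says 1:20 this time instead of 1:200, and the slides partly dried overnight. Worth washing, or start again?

Start again with fresh sections. Tenfold excess antibody plus drying readily explains this, and antibody that has dried onto tissue rarely washes out evenly. Your blocks should be fine.

1. Make a fresh 1:200 dilution, and keep the blocking and secondary as they were last week.
2. Incubate overnight at 4°C in a sealed, level box lined with wet tissue. Use a hydrophobic barrier and enough solution to cover the sections generously, usually 200 to 300 µl per slide.
3. Wash three times for ten minutes after each antibody, handling slides one at a time so they stay wet.
4. Include a no-primary section, and image with last week's settings.

You should see small oligodendrocyte cell bodies again, often in rows in white matter, with neurons close to background. If everything is still bright, including the no-primary control, remake the secondary and blocking solution, and add a mouse-on-mouse block if this is mouse tissue. If that control is clean, try another CC1 aliquot at 1:200 and 1:500.

Washing is only worthwhile if those particular sections are irreplaceable. In that case, soak off the coverslips and wash overnight at 4°C in PBS with 0.1 to 0.3% Triton, with several changes. You may recover enough contrast for a qualitative look, but leave them out of your counts.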